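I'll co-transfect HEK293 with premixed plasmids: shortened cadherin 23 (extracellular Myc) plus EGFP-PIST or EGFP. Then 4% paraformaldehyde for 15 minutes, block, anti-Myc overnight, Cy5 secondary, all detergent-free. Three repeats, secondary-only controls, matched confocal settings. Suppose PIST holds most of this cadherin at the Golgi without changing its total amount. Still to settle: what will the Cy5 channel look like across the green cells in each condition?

Because you never add detergent, your anti-Myc should mainly reach tags on the outside of the cell. Cadherin held at the Golgi has its Myc in the lumen, behind both the plasma membrane and the Golgi membrane. Cy5 therefore reports the surface pool, which can fall sharply while the total stays the same.

One possible worry is that a green cell could be dark simply because it received no cadherin plasmid. Premixed plasmids usually enter together, though, so this should affect a minority of green cells in both conditions. To mimic retention, co-transfection would have to fail in most PIST cells while working in the controls, which is unlikely and fits poorly with an unchanged total amount. It only means that you shouldn't interpret an individual dark cell.

Paraformaldehyde can also make some membranes leaky, and an overnight incubation gives antibody time to enter. To overturn the comparison, however, IgG would need to cross both membranes in a large share of cells. After 15 minutes of ordinary methanol-free fixation, I'd expect internal staining mostly in occasional damaged cells. Your secondary-only control won't reveal this, but a bright perinuclear Cy5 patch would make those cells recognisable.

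With EGFP alone, expect most green cells to have a clear, possibly patchy Cy5 outline in mid-cell sections, with brightness varying by expression level. With EGFP-PIST, expect most green cells to have a much fainter outline, some approaching the secondary-only background, with more residual signal where PIST expression is low. The EGFP-PIST itself should concentrate beside the nucleus, but that spot will generally have no matching Cy5 signal, because the retained cadherin is inaccessible. If you want to see that pool as well, permeabilise a parallel coverslip, where Cy5 should overlap the perinuclear PIST.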